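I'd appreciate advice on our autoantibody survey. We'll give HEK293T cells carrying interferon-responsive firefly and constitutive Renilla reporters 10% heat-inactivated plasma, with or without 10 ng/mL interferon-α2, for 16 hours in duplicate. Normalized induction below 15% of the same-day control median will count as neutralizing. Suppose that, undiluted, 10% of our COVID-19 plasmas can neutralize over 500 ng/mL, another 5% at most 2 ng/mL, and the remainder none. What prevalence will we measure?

What matters is the neutralizing capacity left in the well compared with the interferon you add. At 10% plasma, each sample brings one tenth of its undiluted capacity, so a 10 ng/mL challenge is equivalent to asking neat plasma to neutralize about 100 ng/mL.

The strong group can neutralize more than 50 ng/mL in the well, at least five times the challenge. These samples should suppress induction well below your 15% cutoff.

The weak group can neutralize at most 0.2 ng/mL in the well. That removes no more than 2% of the interferon and leaves about 9.8 ng/mL, so their response will be indistinguishable from that of plasmas with no antibodies. Duplicates and Renilla normalization improve precision but cannot reveal such a small change, and relaxing the cutoff would not help either.

To look for the weaker antibodies, add a challenge of about 100 pg/mL, after confirming that it gives reliable induction in your cells. Samples near the top of the weak range should then score positive, although those with much less capacity could still be missed. Report each prevalence together with its interferon dose and plasma dilution.

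As designed, your survey will measure a prevalence of about 10%, representing the strong neutralizers, although 15% of the plasmas actually have some neutralizing activity.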